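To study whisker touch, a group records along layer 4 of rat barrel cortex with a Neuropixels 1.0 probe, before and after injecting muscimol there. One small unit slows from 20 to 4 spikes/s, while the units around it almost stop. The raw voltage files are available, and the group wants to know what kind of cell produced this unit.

1. What can generate such a unit?

Both local neurons and incoming thalamic axons produce sortable spikes.

2. Does the slowdown make it cortical?

No. Cortical muscimol can cost thalamic axons around 80% of their firing. Retaining 4/20, or 0.2, among nearly silent neighbors suggests thalamic origin.

3. What would establish its identity?

Average its raw spikes across channels, seeking a second peak lasting over 1 ms on more than 10 channels. Then silence the whisker thalamus, which should abolish the remainder. Findings differ among laboratories, so verify this mouse pattern in rats.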